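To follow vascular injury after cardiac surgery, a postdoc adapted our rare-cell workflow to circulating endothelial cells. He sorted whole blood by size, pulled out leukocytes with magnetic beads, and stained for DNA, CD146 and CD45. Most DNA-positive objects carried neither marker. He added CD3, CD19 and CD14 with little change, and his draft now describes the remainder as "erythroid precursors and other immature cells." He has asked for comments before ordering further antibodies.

The draft treats every DNA signal as a whole cell, but the largest group here could be bare nuclei. A free nucleus can be big enough to enter the product, and without a plasma membrane it evades both the beads and the surface stains. More lineage antibodies would leave it blank. I recommend giving it a positive label.

1. Stain a new preparation with fluorescent concanavalin A, which binds mannose-containing glycans of the nuclear envelope. Include DRAQ5, CD146, CD45/CD16, glycophorin A and CD41, and acquire brightfield images.

2. Before scoring, titrate the lectin on intact cells and on nuclei isolated for the purpose. Cell surfaces bind it too, and permeabilization opens up internal membranes. If slides must be fixed, try staining first and check that the controls still separate afterward.

3. Remove CD146-positive events from the background tally. Assign the others as bare nuclei (concanavalin A), leukocytes (CD45/CD16), erythroblasts (glycophorin A) or megakaryocytes (an unbroken CD41 outline with suitable morphology). Each must fall below threshold for the other three stains. Disregard CD41 spots, which are attached platelets, and leave other combinations unclassified.

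4. Express each class per milliliter of starting blood and as a proportion of all DNA-positive, CD146-negative events.

5. Inspect the scored nuclei for absence of cytoplasm, and put healthy blood through the identical procedure. The four classes can explain upward of 90% of background. If they explain far less, troubleshoot staining and cutoffs before pursuing rare lineages.

That expectation has only a narrow basis in tumor cell enrichment, and his size cutoff, depletion efficiency or surgical patients could shift the balance. The lectin also cannot show which cells the nuclei came from or whether handling released them.

Until he has these measurements, the draft should say that the unstained objects are probably a mixture led by bare nuclei, with fewer erythroblasts, and that this is unconfirmed.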